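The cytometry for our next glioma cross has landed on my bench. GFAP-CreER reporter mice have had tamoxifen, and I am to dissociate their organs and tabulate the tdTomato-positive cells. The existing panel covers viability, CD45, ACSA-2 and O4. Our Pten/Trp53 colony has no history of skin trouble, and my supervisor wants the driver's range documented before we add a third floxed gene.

This panel would leave labeled endothelium among the stray events. GFAP-CreER can hit a few skin endothelial cells, which stay quiet after Pten/Trp53 deletion yet can give almost every mouse angiosarcoma once Ptpn12 goes too. Our colony's history therefore can't reassure me.

I'll add CD31, include head, foot and perianal skin, and gate live CD45-negative, CD31-positive singlets before examining tdTomato against uninduced controls. Zero among 3,000 puts the fraction below roughly 0.1%. I'll also search vessels in sections, since attached glial fragments could mislead me. The evidence covers only one line, so ours needs measuring.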